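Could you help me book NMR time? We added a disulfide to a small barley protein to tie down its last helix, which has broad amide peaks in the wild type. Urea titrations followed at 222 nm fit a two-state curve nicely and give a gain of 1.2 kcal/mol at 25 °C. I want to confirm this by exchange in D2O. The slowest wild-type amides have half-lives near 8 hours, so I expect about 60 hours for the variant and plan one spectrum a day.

Plan for a variant half-life close to 8 hours, and treat 60 as a likely ceiling. Those broad peaks suggest that you anchored a labile helix. Ellipticity counts that helix, but the slowest amides report on the core, which may hardly have changed. Overlapping transitions can still give a neat two-state fit. Daily spectra could therefore miss most of the decay.

Give both proteins the same schedule, with frequent two-dimensional spectra from 2 to 24 hours. Aim for rates precise to 5%, and add points near 60 and 150 hours in case the gain is large. Start each run with quick one-dimensional spectra to catch fast amides near the disulfide, where larger effects are more likely.

Calculate PF = k_intrinsic/k_observed. Provided that reclosing outpaces chemical exchange (EX2), ΔΔG = RT ln(PF_variant/PF_parent). Use only the most protected core amides for the global value. Match pH and temperature between methods, and check for dimers.

The evidence for this kind of discrepancy is limited, so let your own core rates decide.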